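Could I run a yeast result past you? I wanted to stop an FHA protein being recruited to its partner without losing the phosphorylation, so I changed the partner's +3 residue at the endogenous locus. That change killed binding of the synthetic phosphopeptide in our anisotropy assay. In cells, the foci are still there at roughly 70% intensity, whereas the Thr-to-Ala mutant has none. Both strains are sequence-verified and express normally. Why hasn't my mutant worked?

Most likely your mutation weakened binding, but not enough to matter in cells. The +3 residue can dominate on a short peptide, whereas a full-length partner can also touch the FHA domain outside the peptide-binding site. Abundant phosphothreonine, oligomerization or crowding in a focus can sustain weak binding too. A shift from 1 to 100 µM could look dead by anisotropy and still support recruitment. Your Thr-to-Ala result fits this, because it removes the main anchor.

There are two other possibilities:

- Another protein may read the same phosphothreonine, ignore +3 and recruit yours indirectly. You would then need to disrupt that bridge.
- Your change may have increased phosphorylation, for example by impairing phosphatase action, partly offsetting weaker binding. Compare the strains by Phos-tag or targeted mass spectrometry, since the substitution could affect a phosphospecific antibody.

The quickest test is to mutate the FHA domain's conserved phosphate-binding arginine to alanine (equivalent to Rad53 R70A), in both partner backgrounds, and check expression. If the foci persist, look for a bridge. If they vanish, residual direct binding is the best bet, which you can confirm by pulling down the phosphorylated full-length mutant partner with purified FHA protein. Faster FRAP recovery in the +3 strain would also support weakened binding.

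For the next allele, I'd try Thr-to-Ser, alone and with your +3 change. FHA domains strongly prefer phosphothreonine, while many kinases accept serine, so this can give exactly the separation you want. Confirm that the serine is phosphorylated in cells, as occupancy may change. Before building strains, test the peptides by competition up to several hundred micromolar, so you can distinguish weak binding from none.

If serine fails, look for a second interface, since a harsher +3 change, such as a charge reversal, may still leave foci. Model the domain with the whole phosphorylated partner in AlphaFold3 and pick contacts outside the motif. These are only predictions, so mutate the partner side, the FHA side and both, then add your +3 change. Check that phosphorylation and protein levels hold, and watch for aggregates, which can mimic lost binding. Leave the kinase's recognition residues alone, such as +1 Gln for Mec1/Tel1 or +1 Pro for Cdk1. The FHA arginine mutant is your fallback, though it will also lose its other phosphodependent partners.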